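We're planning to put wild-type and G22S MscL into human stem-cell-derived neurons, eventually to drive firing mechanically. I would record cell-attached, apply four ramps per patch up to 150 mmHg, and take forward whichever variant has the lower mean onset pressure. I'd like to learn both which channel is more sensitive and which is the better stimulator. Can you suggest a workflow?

Those aims need separate readouts. In rat cortical neurons, G22S gives full responses (large, quiet, sharply closing) at about 50 mmHg less suction than wild type. Partial responses (small bursts) have nearly equal thresholds, so an overall mean can blur the gap. Yet spikes accompany only partial currents, below roughly 50 pA.

Your human cells may differ, so first follow waveform and threshold over ten or so identical ramps in a few patches per variant. Sort the traces blind, analyze by cell, and report patches without full responses. Record spiking too, and cross-check full thresholds after excision.

Why would partial thresholds miss a sensitizing mutation? Probably because the cytoskeleton resists stretch, so they say more about the cell than the channel. That would fit excised G22S opening at around half its partial threshold. Changing patch geometry or the suction ceiling might also play a part, but sorting helps regardless.

If both waveforms turn up, rank sensitivity by full responses, and pick your stimulator by partial responses and spikes.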